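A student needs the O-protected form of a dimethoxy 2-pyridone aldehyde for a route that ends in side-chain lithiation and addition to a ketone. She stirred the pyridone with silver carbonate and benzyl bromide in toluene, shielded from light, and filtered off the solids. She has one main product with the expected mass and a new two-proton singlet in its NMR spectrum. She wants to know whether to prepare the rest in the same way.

The product follows from how the nucleophile and electrophile meet. A deprotonated pyridone shares its charge between nitrogen and oxygen, so either atom can be alkylated. With a silver salt in a non-polar solvent, ordinary alkyl halides usually react at oxygen.

That preference can reverse when the electrophile is chloromethyl ethyl ether, possibly because it reacts with oxocarbenium character and forms labile acetals. In that case, a clean product from silver carbonate is probably N-alkylated, and diisopropylethylamine in DMF is the better starting point.

Her electrophile, however, is benzyl bromide. It has no oxygen on the reacting carbon, so it forms neither an oxocarbenium ion nor an acetal. The ordinary rule therefore applies, and one main product is most reasonably read as the O-benzyl ether. Switching to a base in DMF would be likely to increase N-benzylation.

She should keep silver carbonate and toluene, complete her normal characterisation, in which the O-benzyl methylene carbon should appear near 68 ppm, and prepare the remaining material as planned.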